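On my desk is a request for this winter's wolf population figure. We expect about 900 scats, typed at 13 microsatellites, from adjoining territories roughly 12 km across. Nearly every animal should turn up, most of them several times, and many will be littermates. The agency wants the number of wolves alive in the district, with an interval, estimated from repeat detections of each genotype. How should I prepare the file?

All those littermates make me think about removing close kin. That step matters when effective population size is inferred from sibling frequencies, because oversampled families bias it downward. The distance matters there too: in densely sampled wolves, widening removal from 10 to 25 km lowers the estimate by roughly 40%, which is why pruning stays within about one home range.

But I am being asked for a head count from repeat detections. The information lies in how often and where each individual turns up. Sibling frequency never enters that calculation, so I have no relatives to remove and no removal distance to choose. Two littermates are two wolves, and both belong in the total.

I will prepare the file as usual. I'll build consensus genotypes, match scats to individuals, and make a detection history for each animal from its dates and locations. Then I'll fit our standard spatial capture-recapture model with search effort, using every identified wolf, and send the agency the abundance and its interval.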